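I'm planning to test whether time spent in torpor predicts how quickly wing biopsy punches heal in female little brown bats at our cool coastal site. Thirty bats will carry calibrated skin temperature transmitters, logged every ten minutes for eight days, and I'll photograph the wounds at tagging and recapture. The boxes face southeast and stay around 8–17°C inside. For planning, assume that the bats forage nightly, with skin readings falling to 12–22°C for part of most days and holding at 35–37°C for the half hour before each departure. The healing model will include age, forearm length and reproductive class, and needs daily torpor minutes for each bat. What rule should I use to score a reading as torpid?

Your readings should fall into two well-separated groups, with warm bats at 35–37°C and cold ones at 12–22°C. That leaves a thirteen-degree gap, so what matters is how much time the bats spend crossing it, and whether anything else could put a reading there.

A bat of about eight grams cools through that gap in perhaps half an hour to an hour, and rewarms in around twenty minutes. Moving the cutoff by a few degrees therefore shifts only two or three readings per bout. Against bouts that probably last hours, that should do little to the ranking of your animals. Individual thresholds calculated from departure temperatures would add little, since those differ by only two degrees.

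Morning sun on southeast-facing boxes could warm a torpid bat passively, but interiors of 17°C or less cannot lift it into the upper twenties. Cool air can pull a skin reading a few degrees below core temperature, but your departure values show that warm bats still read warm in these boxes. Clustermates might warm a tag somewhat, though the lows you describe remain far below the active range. Could a bat settle inside the gap rather than just pass through it? Your figures describe the daily lows and the half hour before departure, but leave the remaining hours open. A female resting near 30°C would be well below her active temperature, and a cutoff in the twenties would lose that whole bout. I can't tell how often this will happen, so the line belongs as close to the warm state as normal fluctuation allows.

The departure readings locate that state. Every bat holds 35–37°C for half an hour before leaving, so they give a dependable warm reference. Allowing about three degrees below the bottom of that range for ordinary rest and tag cooling gives 32°C, which can serve all thirty animals. That margin is a convention rather than a measured metabolic boundary.

I would score a roosting bat as torpid when her skin is below 32°C for at least two consecutive readings, and sum ten minutes for each such reading per day. Treat signal gaps as missing, and discard records once a tag follows box temperature without ever rewarming, since it has probably detached. Under your assumptions, I am confident this will give suitable daily totals for the healing model.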